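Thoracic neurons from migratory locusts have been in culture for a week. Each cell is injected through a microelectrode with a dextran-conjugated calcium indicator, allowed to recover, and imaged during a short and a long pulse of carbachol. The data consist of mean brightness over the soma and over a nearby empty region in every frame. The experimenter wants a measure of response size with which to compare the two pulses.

Most people would first try ΔF/F, and here that is right. Measured brightness is background plus dye amount times a calcium-dependent factor. Subtracting background gives F, and taking (F − F₀)/F₀, with F₀ the resting value, cancels the amount, provided the dye remains cytosolic.

That condition can fail when cultured locust neurons are bathed in AM esters, several of which they sequester and expel. One would then start with Cal-520 AM and verify it with an ionophore. These cells received an injected dextran conjugate, which is well retained. Calculate ΔF/F and compare the peaks.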